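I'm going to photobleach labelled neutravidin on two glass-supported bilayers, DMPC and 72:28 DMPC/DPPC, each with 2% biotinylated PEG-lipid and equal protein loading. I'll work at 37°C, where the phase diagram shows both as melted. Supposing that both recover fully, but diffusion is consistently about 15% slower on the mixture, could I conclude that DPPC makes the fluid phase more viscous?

That interpretation borrows a phase boundary from a simpler system than the one you'll measure. Extra components can move such boundaries, which matters most for whichever sample lies closest.

Your mixture has only about six degrees in hand, and the diagram leaves out the protein. Around this composition, bound neutravidin induces domains too small to see optically, probably of gel. Anchors go around them, so recovery is slower but still complete. You could be crediting viscosity with the effect of obstacles.

To tell which, scan 3 µm fields of the mixture by atomic force microscopy at 37°C, add neutravidin at your working loading, and scan again an hour later. Treat the DMPC reference likewise. Gel patches should appear only on the coated mixture and vanish reversibly on warming. Add 80% and 90% DMPC to your bleaching series to locate the fluid plateau. Until then, report slower diffusion in a connected fluid that may contain protein-induced gel nanodomains.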